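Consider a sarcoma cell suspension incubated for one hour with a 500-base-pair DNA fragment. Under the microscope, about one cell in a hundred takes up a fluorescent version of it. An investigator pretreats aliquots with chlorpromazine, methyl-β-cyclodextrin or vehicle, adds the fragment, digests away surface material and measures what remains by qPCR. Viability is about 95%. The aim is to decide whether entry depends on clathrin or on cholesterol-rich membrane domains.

Before interpreting pathways, establish that drug-induced leakage is small relative to the competent fraction. An inhibitor can block uptake only in the rare competent cells, but it can damage any cell's membrane, admitting DNA that surface digestion does not reliably remove. The treated-to-control ratio is approximately

R ≈ r + kd/f,

where r is the proportion of genuine uptake remaining, f the competent fraction, d the newly leaky fraction, and k the DNA per leaky cell relative to a competent cell. With f = 1% and k = 1, leakage in 1% of cells conceals complete inhibition. Heavier damage can raise the signal roughly 5- to 30-fold. A viability of 95% therefore settles nothing.

1. Measure f with fluorescent DNA after protease stripping, confirming internal localization by confocal microscopy.
2. Titrate several drugs per pathway, including nystatin and cytochalasin D. Repeat this for each cell type, because the damaging drugs differ. Suspect damage whenever the DNA-positive fraction rises.
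3. Inspect the cells, treating fluorescence across unrelated channels as injury. Estimate d with an impermeant dye present during DNA exposure, and k from probe brightness.
4. Choose doses that keep kd/f well below the decrease sought. If leakage persists, sort intact cells before extraction or change drugs.
5. Digest with DNase and then proteinase K, and quantify the fragment against a genomic reference.
6. Compare qPCR with cell counts, since binding and entry can diverge.
7. Assign a route only when independent inhibitors reproducibly lower internalized DNA. A large increase leaves the pathway untested, and cannot be called compensatory endocytosis until leakage is excluded.

The damage explanation rests on limited, mainly cytological evidence. The formula, dye check and sorting are reasoned but untested safeguards, so check in your own cells whether the extra DNA coincides with the dye.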